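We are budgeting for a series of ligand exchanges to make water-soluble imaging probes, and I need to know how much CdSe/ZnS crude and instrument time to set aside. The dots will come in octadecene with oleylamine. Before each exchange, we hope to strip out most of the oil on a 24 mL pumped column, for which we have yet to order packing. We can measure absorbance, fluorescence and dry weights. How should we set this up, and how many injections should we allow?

Establish first that a small column retains your dots when they are loaded with methanol, because the whole budget rests on capture. Order octadecyl-silanized nonporous glass beads of 70–110 μm. Methanol leaves the oil as a separate phase, and the dots stay on this packing. Don't substitute ethanol just because it precipitates them. By visual inspection, the resulting agglomerates don't attach to flat slides, and their retention in a bed is undetermined.

The performance below applies to one formulation, with 19% oleylamine by volume. Swirl a little of yours with beads and methanol, looking for coated beads rather than droplets or flocs, but trust the small column for the verdict. Then proceed as follows.

1. Pack the working column and measure VE, the volume needed to clear 99.5% of an injected dye.
2. Condition with methanol and load 2 mL of crude with methanol at 10 mL/min.
3. Pass 2 VE of methanol, followed by 0.5 VE of ethanol, which extracts more oil and ligand per volume.
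4. Switch to hexane and collect while the outflow fluoresces.
5. Multiply first-exciton absorbance by dilution factor and volume for feed, waste and product. Product over feed is your recovery.
6. Dry the waste and divide its mass by the crude's mass to get removal.

Should dots escape on loading, inspect the wetting and try less crude first. Should they escape in ethanol, a shorter wash is the first thing to try.

Expect about four-fifths of the dots back and about four-fifths of the crude's mass gone. Each ten-minute cycle equals one precipitation and redispersion, with similar solvent use, so allow for further cleanup if your exchange calls for several rounds. Larger injections would need their own check.

If capture is confirmed, budget crude containing about 1.25 times the dots you need, at one injection per 2 mL, and adjust to your measured recovery. If it isn't, budget for centrifuging.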